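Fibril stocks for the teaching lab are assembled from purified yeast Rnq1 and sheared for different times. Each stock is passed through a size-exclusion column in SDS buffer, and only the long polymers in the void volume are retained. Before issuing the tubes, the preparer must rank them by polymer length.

These stocks contain only long, SDS-resistant polymers. Prior cross-linking matters when samples such as exosomes may hold small or detergent-sensitive oligomers, but the column has removed those, so ordinary SDD-AGE is appropriate.

1. Mix equal amounts of Rnq1 with SDS loading buffer at room temperature, because boiling dismantles polymers.
2. Load every stock on one agarose gel containing SDS, so that migration is comparable.
3. Blot for Rnq1 and rank the smears by their centers, since longer polymers travel more slowly.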